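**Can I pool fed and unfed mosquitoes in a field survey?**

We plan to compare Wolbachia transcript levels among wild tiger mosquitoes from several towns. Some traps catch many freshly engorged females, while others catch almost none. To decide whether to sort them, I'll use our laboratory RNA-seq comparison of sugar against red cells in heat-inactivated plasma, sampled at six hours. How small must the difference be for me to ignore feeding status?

**Best answer**

Even a difference of zero would not justify pooling. Wild females drink unheated blood, and heated plasma can leave Wolbachia transcripts at sugar-fed levels when unheated plasma would raise them. You could end up attributing a feeding effect to the towns whose traps caught more engorged females.

Redo the calibration with matched meals. Split plasma from each donor, treat half at 56°C for 30 minutes and keep half fresh. Mix both 1:1 with the same washed red cells. Note the anticoagulant, as EDTA inhibits complement. Feed these alongside sugar, with at least four pools of five abdomens per group, and sample at six hours and later.

Compute symbiont reads per million host-mapped reads, and put confidence intervals on the three pairwise differences. Your pooling decision rests on unheated versus sugar, whose whole interval should be small relative to the town differences you care about. The other two contrasts show whether your old calibration was misleading.

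This effect is not established across populations or times, so test local mosquitoes. Meanwhile, keep engorged females separate.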